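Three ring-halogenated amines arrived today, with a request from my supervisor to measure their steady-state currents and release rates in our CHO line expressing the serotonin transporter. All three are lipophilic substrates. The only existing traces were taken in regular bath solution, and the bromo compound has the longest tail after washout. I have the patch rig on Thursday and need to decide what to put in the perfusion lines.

Every line should be at pH 5.5, serotonin's too, so that little free base enters the cells. I still can't trust a plain rinse, because whatever sneaks inside can come back out and bind again. One line therefore gets 100 µM cocaine. I'll step into it directly from each just-saturating substrate, keeping exchange below 100 ms, and fit an exponential. The bromo tail might collapse right onto serotonin's, which would expose its extra length as rebinding. Others have had uneven success with this approach, so I'll keep a buffer-only line to test it here.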